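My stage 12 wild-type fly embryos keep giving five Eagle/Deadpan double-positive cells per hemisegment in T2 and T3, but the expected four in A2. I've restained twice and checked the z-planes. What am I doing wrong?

Probably nothing. The classical four (NB2-4, NB3-3, NB6-4 and NB7-3) hold for the abdomen, but the stage 12 thorax has a fifth Eagle-positive neuroblast, provisionally called NB3-4. It sits where you would expect NB3-3, which lies one place further laterally.

Rather than repeating the same stain, add Msh and Engrailed. Set aside the Engrailed-positive NB6-4 and NB7-3. Of the remaining three, NB3-3 is Msh-negative, NB3-4 is the Msh-positive cell just medial to it, and NB2-4 is Msh-positive and anterolateral. A2 is your control and should lack the medial cell.

If that doesn't fit, consider a recent daughter, since Deadpan takes a while to disappear after division. Look in your existing stacks for a touching pair, with one cell smaller, deeper or dimmer for Deadpan. Nuclear Prospero indicates a daughter, since neuroblasts keep it in the cytoplasm or at the cortex. Three Engrailed-positive cells put the extra with NB6-4 or NB7-3, and if it lies just medial to NB6-4, Repo will show whether it is becoming glial.

How often all five are detectable is uncertain, so score about ten embryos, splitting early and late stage 12 by germ band retraction and comparing segments within each embryo. A daughter should lose Deadpan with age. If the cell stays large but its markers don't fit, check an unrelated wild-type stock and follow it live or with sparse clones.

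Record each cell's markers alongside its name, because maps use the name NB3-4 differently.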